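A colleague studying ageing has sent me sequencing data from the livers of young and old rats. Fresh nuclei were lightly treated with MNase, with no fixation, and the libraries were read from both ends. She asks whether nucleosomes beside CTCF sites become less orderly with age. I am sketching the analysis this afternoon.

I should avoid the routine mononucleosome filter, which might count CTCF itself, because its occupied sites can shed 122–137 bp fragments under these conditions. I'll follow those separately and judge flanking order from linker-bearing 162–188 bp fragments, deliberately dropping the 147 bp class. Findings elsewhere are uneven, so I'll first map length against motif offset to see whether these ranges suit liver. Fragile nucleosomes could also contribute centrally. Any claim about that particle, or about old rats losing CTCF, must await CTCF ChIP at both ages and H3 ChIP from light and stronger digests.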